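# Extracting cross-linked chloroplasts for complexome profiling

In complexome profiling, the usual choice is digitonin, with dodecyl maltoside (DDM) as the fallback and SDS avoided because it dissociates complexes. But cross-linking chloroplasts with disuccinimidyl dibutyric urea (DSBU) before digitonin extraction depletes the gel lane. Protein signal falls as DSBU rises from 0.5 to 5 mM, and at 5 mM no bands are visible.

DDM also gives little signal after 5 mM DSBU. After 1 mM, it gives plenty at low and medium masses but considerably less above 2 MDa, which could reflect dissociation or poor extraction. One guess is that cross-links lock the protein-dense thylakoids together against mild detergents, while SDS frees assemblies that the covalent links keep intact.

Use SDS for large cross-linked assemblies. After 1 mM DSBU, 1% SDS with the gel conditions below gives more protein and more identified cross-links at an apparent 2–9 MDa than 5% digitonin, 2% DDM or 2% Triton X-100, though this ranking rests on a single comparison. Total mass spectrometry signal is comparable.

However, SDS unfolding and the different running conditions may simply slow ordinary complexes instead of recovering larger ones. Cross-linked plastid-encoded RNA polymerase runs at 8–9 MDa with SDS but near its accepted 1 MDa with DDM or Triton X-100, so report masses as apparent.

1. Cross-link isolated chloroplasts with 1 mM DSBU for 2 hours at room temperature.
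2. Extract with 1% (w/v) SDS for 20 minutes at room temperature.
3. Start with a large-pore gel, 0.1% SDS in the cathode buffer, and no Coomassie in the sample or buffer. This setup works, though its superiority to other running conditions isn't established.
4. Judge success by mass spectrometry, because SDS lanes stain more faintly. Look for known subunits migrating together and for cross-linked peptides in the upper slices. Even abundant complexes can lack detectable links between subunits.
5. To distinguish recovery from migration, also extract with digitonin and DDM, then add SDS to those cleared extracts. Run them on one gel beside the direct SDS extract and an SDS control without cross-linker. Extra cross-link-dependent, high-mass material in the direct extract supports better recovery, whereas the same pattern in a mild extract points to altered migration.

This behavior holds for DSBU-treated Arabidopsis leaf chloroplasts. It isn't established for other cross-linkers, species, plastid types, isolated thylakoids or mitochondria, so compare detergents before trusting either approach there.

Keep digitonin if you omit DSBU or add it after solubilization, since neither causes the signal loss. If you cross-link the chloroplasts first and want large assemblies, use about 1 mM DSBU and extract with 1% SDS.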